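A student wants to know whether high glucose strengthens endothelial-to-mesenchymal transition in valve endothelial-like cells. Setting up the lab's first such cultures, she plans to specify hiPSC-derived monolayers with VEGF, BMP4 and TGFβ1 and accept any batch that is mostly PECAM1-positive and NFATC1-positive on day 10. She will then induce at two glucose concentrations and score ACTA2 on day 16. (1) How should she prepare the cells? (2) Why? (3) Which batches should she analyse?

(1) She should specify with VEGF alone and leave her controls in that medium. Working in E6, she gives 25 ng/mL Wnt3a with 100 ng/mL BMP4 on day 0, then 20 ng/mL FGF2 with 50 ng/mL BMP4 on days 1–4. She replates on day 4 into 100 ng/mL VEGF. From day 10, induced wells instead get 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

(2) Monolayers given all three specification factors can meet her day-10 standard, then lose both markers and become mesenchymal by day 16 with no inducer. Her controls would resemble induced cells, obscuring any glucose effect. This varies from lab to lab, and a group whose established recipe holds its markers should keep it.

(3) Batches must qualify on day 16, particularly as the recipe's stability is known for one line. She compares uninduced, normal-glucose wells with day-10 and induced cells, expecting roughly 15% of controls to express ACTA2. She analyses the batches whose controls stay near that level and retain PECAM1 and NFATC1.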